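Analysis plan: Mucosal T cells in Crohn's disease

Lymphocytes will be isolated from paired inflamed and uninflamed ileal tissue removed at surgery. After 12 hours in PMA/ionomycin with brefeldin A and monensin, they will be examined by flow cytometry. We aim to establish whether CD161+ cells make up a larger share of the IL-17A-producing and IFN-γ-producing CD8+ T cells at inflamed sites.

CD161 will be measured after permeabilization. This stimulus removes much of it from the cell surface, probably by internalization, so a surface stain would understate the share at both sites and could distort their difference.

Following viability, CD3 and CD8 staining, cells will be fixed and permeabilized with a Foxp3 buffer set and Fc-blocked. Clone DX12, which recognizes CD161 in fixed cells, will join both cytokine antibodies for 30 minutes at 4°C, followed by two washes, all in permeabilization buffer. Permeabilized fluorescence-minus-one controls will define gates.

For each cytokine, the endpoint is the number of CD161+ producers divided by all CD8+ T cells producing it. It represents combined surface and intracellular CD161 and will be compared within patients.

Support for this approach is slim, so we will check it in ileal cells from a few patients. Under each staining order, we will calculate retention as stimulated CD161+ frequency divided by unstimulated frequency. Staining after permeabilization should move retention toward one, while unstimulated frequencies should roughly agree. We will not assume full recovery.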